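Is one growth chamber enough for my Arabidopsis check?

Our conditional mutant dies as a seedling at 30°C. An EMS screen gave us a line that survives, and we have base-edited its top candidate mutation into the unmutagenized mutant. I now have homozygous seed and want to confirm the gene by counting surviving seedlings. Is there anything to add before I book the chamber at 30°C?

Best answer: Book some slightly cooler runs too. Other EMS variants may help your screen line survive, and a real suppressor stripped of that help can still die at 30°C. Work downward in 0.5°C increments until a few unedited mutant seedlings live. Then sow the mutant, edited line and screen line together at each increment, comparing surviving fractions. An advantage seen only below 30°C still counts as partial suppression. I can't say how narrow the window is in plants, so check temperature at the plates and don't skip increments.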